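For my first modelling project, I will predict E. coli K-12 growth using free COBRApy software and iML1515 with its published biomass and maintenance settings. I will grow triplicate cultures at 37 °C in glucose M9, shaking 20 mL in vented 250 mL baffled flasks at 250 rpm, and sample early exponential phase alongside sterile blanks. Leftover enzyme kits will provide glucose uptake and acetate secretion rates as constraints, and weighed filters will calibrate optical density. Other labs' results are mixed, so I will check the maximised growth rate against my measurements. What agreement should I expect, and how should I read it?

With glucose uptake and acetate secretion fixed, the model is essentially predicting how much biomass the remaining carbon can make. My uptake rate will itself be calculated from growth rate and glucose consumed per gram of cells, so agreement will mainly test yield. I expect growth around 0.6 to 0.7 per hour and a prediction within roughly 10 to 20 percent, perhaps on the high side because the optimiser wastes nothing. That range is only my estimate.

Oxygen limitation seems unlikely with 20 mL in a baffled 250 mL flask at this speed. Sterile blanks will reveal evaporation, and weighed filters spare me a borrowed optical density conversion. Old kits should betray themselves in their standard curves. The published maintenance settings may not suit my strain exactly, but tuning them to my results would remove the test.

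The more serious risk is how little glucose disappears in early exponential phase. Making 0.05 g/L of biomass consumes only about 0.12 g/L of glucose. Against a starting concentration of 4 g/L, a 2 percent assay error is 0.08 g/L, which is most of the signal. That error would pass almost proportionally into predicted growth, so I could get a striking match or mismatch by chance. Triplicates would help only modestly.

I will keep the model settings and culture setup, but start with 2 g/L glucose and take five or six samples through exponential growth to an optical density near 1, diluting for readings and using only points where log growth stays linear. That should consume about half the glucose, letting me get both rates from slopes of concentration against biomass, multiplied by growth rate. I will run each flask's rates separately and read agreement within about 20 percent as support for the model's yield in this condition. A larger gap in all three would be worth investigating.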